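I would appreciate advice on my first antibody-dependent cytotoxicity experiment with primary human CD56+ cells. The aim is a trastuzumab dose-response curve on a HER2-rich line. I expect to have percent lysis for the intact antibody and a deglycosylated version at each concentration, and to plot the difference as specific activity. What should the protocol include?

Above all, include effectors plus targets with no antibody, and subtract that value from both curves within each donor. The difference you propose can understate trastuzumab's activity, because a deglycosylated preparation can itself trigger killing at high doses. This is known for one preparation with BT474 targets and cryopreserved healthy-donor cells, so find out how your lot behaves.

1. Rest isolated CD56+ cells from about three donors for 18 hours.
2. Dilute both antibodies in parallel through your highest working dose. Tenfold steps from 0.0001 to 1,000 ng/ml, in duplicate, are a reasonable choice.
3. Incubate at five effectors per target for 2.5–3 hours. Include antibody-treated targets alone to reveal lysis that does not require effectors.
4. Plot the two baseline-corrected curves separately. If the deglycosylated one rises without leveling off, give its top-dose lysis, as a fitted EC50 would be unreliable.

Accept the lot as a negative control over doses where it tracks baseline in every donor and the parent kills. Where its effector-dependent lysis exceeds baseline beyond replicate scatter, report that activity and validate an alternative, such as F(ab')2 fragments.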